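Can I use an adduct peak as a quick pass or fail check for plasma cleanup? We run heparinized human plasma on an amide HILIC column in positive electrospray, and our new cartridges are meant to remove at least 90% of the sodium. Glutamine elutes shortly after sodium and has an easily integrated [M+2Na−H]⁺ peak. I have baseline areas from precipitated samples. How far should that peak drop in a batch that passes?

It may well rise, so that check could fail good batches. For polar amino acids eluting after sodium, suppression probably limits the adduct signal more than sodium supply does. Cleanup restores ionization while leaving enough sodium to make adducts. Expect drops only for early, less polar compounds such as phenylalanine.

Judge sodium removal from its formate cluster at m/z 226.95 instead. Then compare glutamine's absolute adduct and protonated areas separately in matched cleaned and precipitated-only samples. The evidence here is thin, so measure the change yourself before setting any limit.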